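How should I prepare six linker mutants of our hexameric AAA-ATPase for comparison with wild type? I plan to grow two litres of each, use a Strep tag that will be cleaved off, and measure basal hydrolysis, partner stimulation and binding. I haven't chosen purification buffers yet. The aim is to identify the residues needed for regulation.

Best answer: Most people would worry about tag interference, but yours is coming off. I'd think about the temptation to pick one recipe for seven different proteins. Candidates differ in what they tolerate, so uniform handling can make a capable one look dead. Vaccine comparisons in mice have this problem: inject everything into muscle, and a protein vaccine that works in the abdominal cavity can look inactive beside mRNA, possibly because it loses its shape.

Your counterpart to the injection route is the nucleotide in the buffers. In at least one such enzyme, a mutant purified without any can lose binding and stimulation, so you'd call its residue essential. Another can look normal, though it is overactive when purified with ADP. The reason isn't established, and five minutes with ATP afterwards won't reset them.

Halve each culture before lysis, including wild type. Take one half through without nucleotide, and the other with 1 mM ADP in every buffer, keeping magnesium identical. Don't just switch to ADP, which can lower wild-type yield and binding response. Measure protein by Bradford, since ADP absorbs UV, and equalise its carryover in the assays. Then judge each mutant against wild type made the same way, and report both results.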